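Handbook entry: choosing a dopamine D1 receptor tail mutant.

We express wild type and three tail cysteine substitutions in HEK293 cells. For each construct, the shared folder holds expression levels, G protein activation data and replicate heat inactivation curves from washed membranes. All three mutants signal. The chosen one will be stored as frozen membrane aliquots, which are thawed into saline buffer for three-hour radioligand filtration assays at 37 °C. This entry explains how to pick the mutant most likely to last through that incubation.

The usual approach is to take the mutant that is most stable in membranes, and its flaw is that the order can reverse after purification. Losing a palmitoylated cysteine may cost nothing in a bilayer and a great deal in detergent. Our filtration assays use membranes throughout, so that problem does not arise and the usual approach is right.

1. Confirm that the curves share the same buffer, ligand concentration and heating time, because each affects apparent stability.
2. Subtract background and divide each reading by its unheated control, so that expression differences do not influence the ranking.
3. Fit the temperature at which half the activity remains, and choose the mutant with the highest value. If the leaders differ by less than the replicate scatter, take the better expresser, since it saves material.
4. Hold its membranes at 37 °C for three hours and compare specific binding with a fresh aliquot, because brief heating does not establish survival over a whole assay.

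Purifying the panel is unnecessary, since it would rank the mutants in an environment they will never meet.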